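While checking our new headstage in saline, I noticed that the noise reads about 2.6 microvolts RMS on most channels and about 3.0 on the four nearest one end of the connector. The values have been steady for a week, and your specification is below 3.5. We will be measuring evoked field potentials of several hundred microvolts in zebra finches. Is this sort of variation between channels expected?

Yes, that is normal. All channels are within the 3.5 microvolt specification and have been stable for a week. Slightly higher noise at one end of a connector commonly reflects small differences in trace routing or exposure to pickup, and an extra 0.4 microvolts is negligible against responses of several hundred.

Go ahead and use all the channels. Save these readings and the filter settings as a baseline, and recheck the connector and ground if any channel later climbs above specification.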